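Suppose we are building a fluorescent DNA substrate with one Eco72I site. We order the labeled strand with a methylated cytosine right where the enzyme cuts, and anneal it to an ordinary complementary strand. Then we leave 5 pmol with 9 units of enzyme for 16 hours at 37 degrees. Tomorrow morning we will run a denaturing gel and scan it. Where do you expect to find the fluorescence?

Expect very roughly half in the product band. You may want to say that the methyl group is in the way, or that nine units is hardly excessive, but neither argument guarantees protection. Eco72I partly cuts a site with one methylated strand, whichever strand that is. Nearly complete resistance takes both. That half is a loose estimate from sparse evidence, so run your duplex with no methyl groups, with each alone, and with both. Once the first cuts completely and the last survives, measure product over total in the middle two lanes.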